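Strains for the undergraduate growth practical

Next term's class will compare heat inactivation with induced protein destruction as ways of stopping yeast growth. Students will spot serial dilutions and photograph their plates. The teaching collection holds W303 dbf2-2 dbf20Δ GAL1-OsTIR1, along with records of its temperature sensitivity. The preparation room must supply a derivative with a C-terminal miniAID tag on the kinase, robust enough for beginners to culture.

1. Begin by integrating CDC14-TAB6-1 and verifying its sequence. This dominant downstream bypass is needed because the uninduced tag alone kills these cells, whether it has one repeat or three.
2. Only then transform with 3×miniAID-kanMX at 25°C. Loosened Cdc14 anchoring now allows correct clones to grow. Confirm that they retain the dbf2-2 mutations.
3. Test plates at 30°C before class. Galactose with auxin should prevent proliferation, while galactose alone should permit it.
4. Supply the untagged bypass parent as the control, and pilot the heat treatment, because the bypass also reduces temperature sensitivity.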